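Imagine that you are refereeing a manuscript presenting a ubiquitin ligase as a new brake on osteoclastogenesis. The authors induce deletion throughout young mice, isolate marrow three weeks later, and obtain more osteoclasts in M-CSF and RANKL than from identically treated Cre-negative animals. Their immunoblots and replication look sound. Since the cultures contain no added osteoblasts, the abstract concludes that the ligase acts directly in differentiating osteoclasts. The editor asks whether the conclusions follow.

**1. What do these cultures establish?**

They show that the mutant marrow has greater osteoclast-forming capacity. Leaving out osteoblasts does not locate the ligase's action, because the cells spent three weeks in a mutant animal. An increase of this kind can occur even where gene loss from the macrophage stage onward is insufficient to cause it.

**2. Which experiment should you request?**

Ask for macrophages from tamoxifen-naive floxed mice, with and without CreERt2, split between 4-hydroxytamoxifen and vehicle. The authors should demonstrate deletion, repeat the RANKL assay, and present it beside their existing result. An increase by both routes would support a cell-intrinsic role.

**3. What should the paper say otherwise?**

A negative result would mean no detectable role from macrophages onward. It would not prove that another lineage is responsible, as the ligase might act in earlier progenitors, and mixed marrow chimeras would be a sensible next experiment. If the authors cannot make the comparison, ask them to replace the abstract's claim with "deletion increases the osteoclast-forming capacity of marrow."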